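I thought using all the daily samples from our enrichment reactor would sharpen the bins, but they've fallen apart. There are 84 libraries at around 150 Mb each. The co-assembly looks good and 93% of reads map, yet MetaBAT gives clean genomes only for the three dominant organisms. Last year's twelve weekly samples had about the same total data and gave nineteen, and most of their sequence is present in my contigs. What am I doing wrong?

Your libraries are probably too shallow individually for MetaBAT, and pooling them by week may recover much of what you had. At 150 Mb, a 4 Mb genome making up 1% of the DNA gets about 0.4x coverage per library, although it gets over 30x in the co-assembly. By default, MetaBAT2 only counts a library towards a contig's effective coverage if it reaches 1x, and depths that low are noisy anyway. That would explain why the sequence assembles but only the dominant organisms bin.

Keep the assembly and use samtools merge to combine the BAMs into twelve groups of seven consecutive days. Rerun jgi_summarize_bam_contig_depths on those, rather than averaging columns by hand, because MetaBAT also uses the variances. That genome now gets about 2.6x per group, much like last year. If there was a feed change or crash, put a group boundary there so that you preserve the contrast. Then bin with a 2,500 bp minimum contig length and assess with CheckM2. Lowering --minCV is also a quick thing to try, but it leaves the noise in place. To keep the daily contrasts, try MetaGen on the 84 separate libraries, since it models raw read counts and tolerates sparse ones better.

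Many shallow libraries don't always bin worse, so check the diagnosis. Align your contigs to last year's nineteen genomes and look at their rows in the current depth table. Long contigs with mostly sub-1x depths point to this problem, and the same labels will show whether pooling reunites each genome.

If the contigs have adequate pooled depth but different organisms share nearly identical profiles, the reactor may have been too stable to separate them. Mapping last year's reads to the new assembly would add twelve useful columns. If particular genomes are instead in many short or overlapping pieces, suspect strain variation and assemble a narrower time window. For anything still missing, add SemiBin2 and combine results with DAS Tool, or use the old genomes to guide manual binning.

Keep the original BAMs, because daily coverage averaged over a whole genome is much steadier and will still give you your time series.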